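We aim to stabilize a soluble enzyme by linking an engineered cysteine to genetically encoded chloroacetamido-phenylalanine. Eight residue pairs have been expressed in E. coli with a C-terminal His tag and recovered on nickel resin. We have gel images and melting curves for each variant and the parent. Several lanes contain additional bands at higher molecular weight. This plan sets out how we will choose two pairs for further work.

Ranking these preparations now could eliminate our best pairs. With this electrophile, His tagging and nickel purification can yield dimers and oligomers even where the geometry favors stapling. Selection will therefore use new material.

1. Insert a TAA stop before each tag and express again. Cleaving the tag afterward may be too late.
2. Purify by ion exchange, choosing resin and pH from the enzyme's isoelectric point and stability. Prefer mild acidity, if tolerated, to slow thiol reactions. Exclude fractions containing amber-truncated chains.
3. Concentrate, incubate overnight near pH 8.5 to encourage closure, and return to neutral buffer.
4. Quantify stapled, parent-like and dimeric bands by SDS-PAGE densitometry. Long-range staples run ahead of the parent. Confirm closure by a 36 Da mass loss.
5. Remove residual dimer by size exclusion, then rank on stapled fraction, melting temperature and retained activity.

Evidence for the purification effect is qualitative and limited to myoglobin. We will run old and new preparations on one gel to see whether it applies to our enzyme.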